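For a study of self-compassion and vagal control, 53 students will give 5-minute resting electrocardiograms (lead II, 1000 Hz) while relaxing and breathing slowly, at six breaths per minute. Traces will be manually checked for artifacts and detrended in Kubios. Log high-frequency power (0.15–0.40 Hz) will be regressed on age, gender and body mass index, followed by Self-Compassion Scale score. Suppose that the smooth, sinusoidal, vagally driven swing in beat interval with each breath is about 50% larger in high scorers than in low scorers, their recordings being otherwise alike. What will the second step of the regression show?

Let's start with where the high-frequency band comes from. It was defined for people breathing spontaneously, and 0.15–0.40 Hz corresponds to 9–24 breaths per minute. It works as a vagal index because the respiratory swing normally falls inside that window. Our students breathe at six per minute, or 0.10 Hz, so their swing lands in the low-frequency band.

A 50% larger amplitude gives us 2.25 times the power, a difference of about 0.81 in natural log units, but all of it sits at 0.10 Hz. Could some reach our window anyway? Harmonics at 0.20 and 0.30 Hz would need an appreciably distorted waveform, and ours is sinusoidal. Spectral leakage should be tiny too, because five minutes gives us thirty cycles and resolves the peak well clear of 0.15 Hz. What we integrate is therefore the remaining variability, which is alike in high and low scorers.

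Does the choice of index really matter that much? Here it does. RMSSD has no sharp band edge, so although it gives slow oscillations less weight, it would still rise with this swing.

We should expect the second step to show a self-compassion coefficient near zero and a nonsignificant increase in R², around the 2% expected by chance, despite a real vagal difference. To recover that difference, we should analyse power around the breathing frequency, say 0.08–0.12 Hz, or peak-to-trough amplitude per breath, with RMSSD as a secondary measure.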